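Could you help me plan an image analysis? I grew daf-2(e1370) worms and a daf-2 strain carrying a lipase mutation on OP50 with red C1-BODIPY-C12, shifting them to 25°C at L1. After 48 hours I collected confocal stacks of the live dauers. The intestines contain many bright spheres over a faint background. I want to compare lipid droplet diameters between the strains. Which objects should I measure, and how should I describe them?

Images like yours record dye eaten during development, since dauers do not feed. Labelling from L1 and imaging after about 48 hours at 25°C gives day 0 daf-2 dauers, whose bright spheres are predominantly lipid droplets. The familiar reading, in which bright objects are gut granules and faint ones are droplets, belongs to late non-dauer larvae. Using it here would discard the objects you need.

1. Confirm that both strains were newly formed dauers. Match their timing closely, because droplet size peaks around 32 hours after the shift and a developmental delay could resemble a lipase phenotype.

2. Keep the bright spheres in your segmentation. Remove any upper intensity cutoff intended to reject gut granules.

3. Run the most important control, which is daf-2 carrying a mutation that eliminates gut granules, such as glo-4. Image it at dauer day 0 with identical labelling and microscope settings. If the pattern persists, gut granules contribute little. If the spheres vanish, they were probably granules, and you should take your diameters from fixed staining.

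4. Seek positive evidence for droplets. Fixed BODIPY or Oil Red O should reproduce the live pattern and any size difference between strains. CGI-58::GFP should lie at the surface of the red spheres. ATGL-1::GFP is less dependable because it leaves droplets when CGI-58 is absent. After ultracentrifugation of a lysate, labelled structures should appear in the floating, triglyceride-rich fraction.

5. If the checks agree, report the diameters of "C1-BODIPY-C12-labelled lipid droplets in live day 0 daf-2 dauers fed dye from L1".

The support for this assignment is limited and qualitative, so say that most structures are droplets without attaching a percentage. Validate again before moving to older dauers, dauers induced by starvation or pheromone, or another vital dye such as Nile Red. In L4s and adults, keep suspecting that the brightest puncta are gut granules.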